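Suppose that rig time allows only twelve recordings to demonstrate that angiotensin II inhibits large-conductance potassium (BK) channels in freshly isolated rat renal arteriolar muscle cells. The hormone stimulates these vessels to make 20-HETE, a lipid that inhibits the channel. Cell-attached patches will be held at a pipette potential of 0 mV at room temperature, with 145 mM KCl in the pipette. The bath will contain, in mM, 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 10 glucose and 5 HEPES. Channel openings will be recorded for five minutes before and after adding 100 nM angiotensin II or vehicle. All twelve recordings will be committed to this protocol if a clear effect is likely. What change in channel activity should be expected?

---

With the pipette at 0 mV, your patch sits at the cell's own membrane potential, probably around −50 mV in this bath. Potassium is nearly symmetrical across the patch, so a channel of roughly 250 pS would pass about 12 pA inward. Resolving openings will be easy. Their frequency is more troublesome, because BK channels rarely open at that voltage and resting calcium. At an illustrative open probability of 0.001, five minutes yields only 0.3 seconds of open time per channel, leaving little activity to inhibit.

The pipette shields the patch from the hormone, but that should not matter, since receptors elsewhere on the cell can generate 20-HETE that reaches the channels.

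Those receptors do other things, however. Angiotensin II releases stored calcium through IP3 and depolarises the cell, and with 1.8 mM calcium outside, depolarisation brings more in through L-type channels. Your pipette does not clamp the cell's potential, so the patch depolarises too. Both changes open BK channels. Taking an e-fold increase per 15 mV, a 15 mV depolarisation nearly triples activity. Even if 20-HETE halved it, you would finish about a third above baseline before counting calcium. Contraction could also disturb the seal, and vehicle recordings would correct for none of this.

Those figures are only illustrative, so they show that inhibition can be cancelled without establishing that activity will rise.

Could you remove calcium to stop the interference? That depends on how the hormone makes 20-HETE. Its precursor is arachidonic acid, and cytosolic phospholipase A2 needs calcium to release that from membranes. Removing calcium might therefore disable the pathway you want to demonstrate, while making openings rarer still. Holding calcium high should avoid both difficulties. The channels would be active, the phospholipase could work, and the hormone could add little further calcium.

I am fairly confident that your present protocol would show no clear decrease, so do not commit the twelve recordings to it. Keep the 1.8 mM calcium bath, add 1 µM ionomycin, wait for a stable plateau with the seal intact, and then add angiotensin II or vehicle with ionomycin still present. Confirm by imaging separate cells that the hormone causes no further calcium rise, and watch unitary current amplitude for voltage shifts.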